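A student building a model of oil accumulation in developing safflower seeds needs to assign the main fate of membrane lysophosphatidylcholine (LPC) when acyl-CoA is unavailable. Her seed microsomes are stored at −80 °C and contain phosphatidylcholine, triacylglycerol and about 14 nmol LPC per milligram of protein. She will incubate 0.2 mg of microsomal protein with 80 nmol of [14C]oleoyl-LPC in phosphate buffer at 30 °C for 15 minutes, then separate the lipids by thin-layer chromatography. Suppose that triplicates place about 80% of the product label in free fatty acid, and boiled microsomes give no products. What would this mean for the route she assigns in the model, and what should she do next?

Let's compare what she adds with what the membranes already hold. Her 0.2 mg of protein brings about 2.8 nmol of LPC, so 80 nmol is nearly thirty times the native pool. LPC is a detergent that partitions into membranes, and that amount could rival the microsomes' entire phospholipid content. We don't know the volume, but the membrane loading is probably far from native.

Does that matter for the route? Without acyl-CoA, LPC can be hydrolysed to fatty acid or transacylated, for example between two LPC molecules to give phosphatidylcholine and glycerophosphocholine. Those activities need not saturate together or tolerate membrane disruption equally. A high-capacity hydrolase could dominate at her dose while handling little of the native pool. Extra substrate might also favour transacylation, so we cannot correct the split by calculation.

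The boiled control argues against chemical breakdown, and triplicates establish repeatability, but neither tests dose dependence. Storage at −80 °C is ordinary and gives us no particular reason to suspect selective loss. Chromatography separates fatty acid from phosphatidylcholine readily, and without added ATP and CoA, appreciable acyl-CoA regeneration is unlikely. Label could pass through phosphatidylcholine before release, which early sampling would help reveal. Early samples also matter with a small substrate pool, which could be exhausted well before fifteen minutes.

The result would show that hydrolysis dominates at this heavy LPC load, but she should leave the model's main route unassigned. Distortion by the dose is a substantial risk, though we can't say the ranking will reverse. She should repeat with about 0.3 nmol of high-specific-activity labelled LPC per 0.2 mg of protein, over a short time course, and assign the route from initial rates of fatty acid and phosphatidylcholine labelling.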